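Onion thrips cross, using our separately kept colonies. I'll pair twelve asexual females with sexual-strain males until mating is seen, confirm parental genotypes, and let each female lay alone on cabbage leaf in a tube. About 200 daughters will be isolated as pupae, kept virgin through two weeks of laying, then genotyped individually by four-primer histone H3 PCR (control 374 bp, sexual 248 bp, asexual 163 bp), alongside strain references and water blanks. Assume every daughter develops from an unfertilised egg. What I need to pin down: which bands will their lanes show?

An egg in a mated asexual female develops near stored sperm but, under the stated assumption, takes in no paternal genome. Its H3 sequences all come from a mother confirmed as the asexual type. Whether its chromosomes are copied clonally or reassorted, it has no sexual-strain allele to inherit. It is laid in cabbage tissue, hatches, feeds, pupates and is moved into isolation. The adult then feeds and lays for two weeks without meeting a male, so at extraction her body contains her own tissues and eggs, with no stored sperm.

A sexual-strain template would therefore have to arrive from outside. Traces from the mating could reach the mother's leaf, but the daughter sheds her cuticle repeatedly, stops feeding during the pupal stages and then lives apart for a fortnight. Any surviving trace would be tiny beside the DNA of a whole thrips and is unlikely to give a visible band. Her mother is different, since sperm in her spermatheca could yield a paternal band if she were extracted after mating.

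A stray sexual thrips, perhaps arriving as an egg hidden in a leaf, could supply enough DNA to matter. However, separate colonies, individual tubes and pupal isolation leave little opportunity, provided the leaves are clean. An intruder would affect an occasional tube, and a virgin sexual female would reveal herself by producing only sons. Widespread reagent contamination should appear in the water blanks or asexual references. Neither route is likely to alter the overall pattern.

The daughters' lanes should show two bands, the 374 bp control and the 163 bp asexual product, with no 248 bp band, matching the asexual reference. Sexual references should show 374 and 248 bp, and water blanks should show no products.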